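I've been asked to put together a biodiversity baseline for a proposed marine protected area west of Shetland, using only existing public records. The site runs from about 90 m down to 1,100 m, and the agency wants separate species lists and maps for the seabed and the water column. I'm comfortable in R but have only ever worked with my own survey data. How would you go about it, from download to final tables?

1. Download OBIS records with robis for the site plus a 10 km buffer. Add GBIF, DASSH and JNCC surveys, saving citations and licences.
2. Match names with worrms, remove duplicates across sources, and drop absences and positions vaguer than about 5 km.
3. Extract EMODnet seabed depths and query large mismatches. Separately flag, but keep, other records deeper than their cell. Bottom samples sit at that cutoff, so perhaps half of shelf records with depths could fail. This varies, so count yours.
4. Assign seabed or water column using WoRMS functional groups, FishBase, life stage and gear. Depth alone misleads, as it is often missing. Keep an unresolved category.
5. Split at roughly 200 and 600 m, since Arctic water makes the deep fauna distinct.
6. Tabulate species with record counts, depth range, latest year, sources and Priority Marine Feature status.
7. Map richness beside sampling effort on 10 km hexagons, marking unsampled cells, because richness will largely reflect effort.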